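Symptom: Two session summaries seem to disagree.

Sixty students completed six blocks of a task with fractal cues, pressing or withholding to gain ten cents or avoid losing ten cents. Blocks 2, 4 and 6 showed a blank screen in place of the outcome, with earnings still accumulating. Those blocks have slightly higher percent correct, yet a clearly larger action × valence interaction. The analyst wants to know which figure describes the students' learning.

A quick report of either "better learning" or "stronger Pavlovian control" would claim more than these data show. Both figures can be right. Without feedback, people tend to cut their pressing mostly for loss cues. If nogo-to-avoid gains more than go-to-avoid loses, accuracy and measured bias can climb together. A bias nearly half again as large is plausible, though that size is not well established.

**Diagnosis.** Tabulate the four accuracies under each screen condition and compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Look for fairly stable win cues and for loss cues moving in opposite directions. Test action × valence × block type in a mixed model that includes centered block number and its interactions, because the blank blocks came later on average. Repeat with trial-level logistic regression, since go-to-win near ceiling can make a general reluctance to press look specific to losses.

**Remedy.** Publish both bias estimates with all four changes. Leave the cause open between caution and a weakened sense of control until you have modeled go bias and Pavlovian weight separately and measured perceived control.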